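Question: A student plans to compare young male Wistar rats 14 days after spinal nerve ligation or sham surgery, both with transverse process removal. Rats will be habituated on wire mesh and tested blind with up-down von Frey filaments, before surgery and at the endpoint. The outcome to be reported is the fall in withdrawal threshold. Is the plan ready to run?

Model answer: The control is itself an injury, and a control with effects of its own can shrink a treatment difference. To do so, however, it must shift the quantity being measured.

Two-week shams can overreact to already painful forces while their thresholds and weight bearing are normal. Findings vary between laboratories, so anyone claiming full recovery should check, by grading responses well above threshold and comparing the change in area under that curve with naive rats.

This student is measuring only threshold, which is what up-down testing estimates. A stronger reaction to a heavy filament does not alter the force at which withdrawal begins. Run the plan as written, and report the result as allodynia relative to sham.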